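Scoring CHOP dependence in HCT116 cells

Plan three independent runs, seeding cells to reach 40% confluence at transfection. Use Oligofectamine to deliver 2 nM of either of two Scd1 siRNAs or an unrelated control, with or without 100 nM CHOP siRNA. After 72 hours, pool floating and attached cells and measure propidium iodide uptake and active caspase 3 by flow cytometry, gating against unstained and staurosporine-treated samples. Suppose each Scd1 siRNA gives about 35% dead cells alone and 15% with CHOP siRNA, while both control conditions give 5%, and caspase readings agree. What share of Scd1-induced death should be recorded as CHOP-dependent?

The CHOP siRNA is in fiftyfold excess over the Scd1 siRNA, and adding it raises total duplex from 2 to 102 nM. Both must share the transfection reagent and a limited pool of Argonaute. At 100 nM, one duplex can readily displace another, and a 2 nM dose has little margin to spare. Weaker Scd1 silencing would reduce death, exactly as a true CHOP requirement would.

The controls do not separate these explanations. Their 5% death shows only that CHOP siRNA is not toxic by itself. Both Scd1 sequences face the same competition, and caspase activity would fall along with propidium iodide uptake in either case.

Subtracting background, induced death drops from 30 to 10 percentage points, a reduction of about 67%. Record this as the reduction on co-transfection, and leave the CHOP-dependent share undetermined, since competition could account for little, much or all of it.

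Repeat with unrelated siRNA bringing every condition to the same total, and use the lowest CHOP dose that silences well, ideally with a second sequence. Measure Scd1 and CHOP in each condition before extensive death, at around 48 hours, because different duplexes compete unequally even at matched doses. A chemical Scd1 inhibitor in CHOP-depleted cells would provide a check free of competition. If Scd1 depletion is equal and death still falls from 35% to 15%, about two-thirds can then be assigned to CHOP.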